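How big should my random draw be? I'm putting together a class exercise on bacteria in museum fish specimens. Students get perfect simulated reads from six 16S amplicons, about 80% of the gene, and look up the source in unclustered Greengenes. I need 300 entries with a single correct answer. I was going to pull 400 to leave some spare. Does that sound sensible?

Draw nearer 1,000. Only about 40% of entries will have a single answer, because most have a close relative differing only outside your amplicons. Your 400 would yield around 160.

For 99% confidence, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 300. A cautious unique fraction of p = 0.35 gives about 960.

That rate is based on just one panel, so check yours. Extract the sequenced bases from the whole database, group entries matching across all six regions, and keep only draws that amplify and stand alone.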